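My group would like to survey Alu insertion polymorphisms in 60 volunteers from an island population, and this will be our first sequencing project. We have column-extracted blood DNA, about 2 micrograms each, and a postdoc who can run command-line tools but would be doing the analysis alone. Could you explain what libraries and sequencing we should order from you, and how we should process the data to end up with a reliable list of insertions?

Order PCR-free whole-genome libraries with 400 to 500 bp inserts, sequenced as Illumina 2 x 150 bp to 30x (about 100 Gb each). Send 1 microgram per person, measured by Qubit, and keep the rest for validation. If money is tight, 15x works well for common insertions but misses more rare ones.

Your postdoc can manage the analysis with cluster access and about 10 TB of storage:

- Align to GRCh38 with BWA-MEM and mark duplicates. The nf-core/sarek pipeline handles this and can also call SNPs for checking relatedness and sample swaps.
- Run MELT in Split mode, which pools discoveries and genotypes all 60 people at every site. xTea is a good alternative if MELT's licence doesn't suit you.
- Keep PASS calls with evidence on both sides, preferably a target site duplication, and at least 90% of samples genotyped. Expect roughly 1,000 to 1,500 non-reference insertions per person.
- Using RepeatMasker, drop calls lacking split reads within about one fragment length of a reference Alu, where ordinary pairs can mimic insertions. Also drop any call within about 200 bp of a 7SLRNA annotation, since Alu derives from 7SL and their reads get confused.
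- Run MELT-Deletion too, since some reference Alus will be absent in your volunteers.
- Compare with 1000 Genomes and gnomAD on the same genome build, keeping well-supported novel calls, which may be local variants.
- Inspect about 40 sites in IGV and test them by flanking PCR, including rare and novel ones and a few beside reference Alus. Insertions add about 300 bp, and you want at least 90% confirmed.

Before starting, check that consent covers whole genomes, and rehearse on a public 1000 Genomes sample with known insertions.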